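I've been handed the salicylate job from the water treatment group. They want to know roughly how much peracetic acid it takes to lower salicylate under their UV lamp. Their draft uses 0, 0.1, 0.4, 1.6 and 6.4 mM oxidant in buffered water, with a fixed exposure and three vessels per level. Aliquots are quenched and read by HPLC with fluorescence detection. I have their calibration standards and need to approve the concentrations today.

Peracetic acid, salicylate and fourfold steps make me pause. In MALDI imaging with sprayed norharmane, that spacing can skip the small region near 5 mM where the oxidant improves signal. The response there follows the size and evenness of the matrix crystals on tissue, so I would use neighboring concentrations and inspect the coating.

But these aliquots stay liquid all the way through the HPLC detector. Nothing crystallizes, and the oxidant is quenched before measurement. Peak area should simply report the salicylate remaining. For a rough dose requirement, a geometric series is an efficient design, so I'll approve it.

I'll hold pH and exposure constant, check with a spiked blank that the quench doesn't disturb the assay, and convert areas to concentrations using the standards. For each vessel, the fraction removed is one minus the final concentration divided by the starting concentration. The vessels without oxidant will show what the lamp does alone. Then I'll plot removal against dose and report the range needed to reach their target.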